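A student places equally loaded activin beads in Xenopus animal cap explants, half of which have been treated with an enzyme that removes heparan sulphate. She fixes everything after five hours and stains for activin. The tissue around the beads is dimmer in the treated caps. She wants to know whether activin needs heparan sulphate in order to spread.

**1. Why can't dimmer tissue settle her question?**

Treated tissue may deplete the bead. Activin could have spread well initially, then faded as its source weakened.

**2. What should she measure?**

Depletion is not universal, so she should check a thin band just inside each bead's edge at one, two and five hours, using identical, unsaturated exposures and subtracting blank-bead background.

**3. What if treated beads dim late on?**

She should report this and compare gradients earlier, while bead signals match. Dividing by final bead signal is an unvalidated correction, because gradients also reflect earlier output.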